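What does it mean when a sample matches its control? In gene-silencing screens, people take it to mean that a test RNA leaves their reporter gene alone. But the supposedly neutral control RNA can dim the reporter too, possibly by accidentally matching a host gene. The two agree because both have fallen.

Now think of narcoleptic mice, which have sudden spells of immobility. Fit a tube into the brainstem, infuse only vehicle, and the spells can almost vanish, possibly from stress. How would you then show that a drug suppresses them? The biology is different, but both yardsticks have already moved the way we hoped to measure.

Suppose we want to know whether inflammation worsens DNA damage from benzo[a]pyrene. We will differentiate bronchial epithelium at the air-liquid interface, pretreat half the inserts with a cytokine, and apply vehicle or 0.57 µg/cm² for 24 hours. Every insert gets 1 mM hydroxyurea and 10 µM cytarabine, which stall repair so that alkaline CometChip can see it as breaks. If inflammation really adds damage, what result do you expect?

Notice that nothing in this design is left alone. When the shared handling drives the outcome, part of the scale is spent before the treatment arrives. Our equivalent of the control RNA, or the infusion, is the inhibitor pair. So expect tails in the vehicle controls, a cramped benzo[a]pyrene response, and perhaps the false verdict that inflammation makes no difference.

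You couldn't deduce this next fact, and it remains unexplained: differentiated bronchial cultures are damaged by inhibitor levels that the same cells tolerate in monolayer. So halve both drugs stepwise, to an eighth, and include inserts with neither. Centre your search on 0.25 mM hydroxyurea and 2.5 µM cytarabine, which still reveals benzo[a]pyrene at our dose. Then confirm that vehicle controls, with and without cytokine, go no higher than 20–30% tail DNA.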